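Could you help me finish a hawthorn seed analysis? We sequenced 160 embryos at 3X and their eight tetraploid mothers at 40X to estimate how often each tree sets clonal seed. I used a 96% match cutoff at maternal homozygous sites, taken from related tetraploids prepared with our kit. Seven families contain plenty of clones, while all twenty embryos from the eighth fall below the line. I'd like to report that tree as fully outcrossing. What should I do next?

At low coverage, certain genotypes disagree with their own DNA enough to make clones look outcrossed, even when relatives of equal ploidy behave well with the same kit. Leave the eighth family unclassified for now. Prepare one to three new libraries from each mother, run them at 3X, and score them exactly like embryos. Compare trees before pooling. If the eighth tree's replicates also score low, give her a separate cutoff from their fifth percentile, treating it as provisional with so few controls. If they pass comfortably, her embryos' mismatches do support foreign alleles.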